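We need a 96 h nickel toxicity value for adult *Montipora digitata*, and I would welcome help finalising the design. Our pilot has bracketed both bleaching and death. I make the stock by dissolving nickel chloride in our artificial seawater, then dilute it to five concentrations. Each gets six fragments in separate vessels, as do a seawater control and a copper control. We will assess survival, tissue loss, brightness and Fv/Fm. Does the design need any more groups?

Your groups are sufficient. An extra control becomes necessary when a poorly soluble substance is delivered in a carrier such as dimethylformamide. That solvent can provoke ejection of digestive filaments below the usual 100 µL/L ceiling without shifting your four endpoints, so it calls for behavioural scoring too. Your nickel salt goes straight into seawater, which makes plain seawater the correct comparison. Proceed as planned.

1. Confirm that starting Fv/Fm is at least 0.45, and photograph each fragment under fixed lighting.
2. Set the positive control at 38 µg/L nominal copper. It should cause bleaching while sparing survival and Fv/Fm.
3. Transfer the corals to new solutions at 48 h, measuring nickel in old and new water. Renew more frequently if over 20% disappears.
4. Use mean measured concentrations if they fall outside 80–120% of nominal.
5. At 96 h, repeat the measurements and check that the seawater group has no deaths, only slight paling and at most one fragment losing tissue.

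Fit the bleaching EC50 and the LC50, and base your conclusion on the smaller value.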